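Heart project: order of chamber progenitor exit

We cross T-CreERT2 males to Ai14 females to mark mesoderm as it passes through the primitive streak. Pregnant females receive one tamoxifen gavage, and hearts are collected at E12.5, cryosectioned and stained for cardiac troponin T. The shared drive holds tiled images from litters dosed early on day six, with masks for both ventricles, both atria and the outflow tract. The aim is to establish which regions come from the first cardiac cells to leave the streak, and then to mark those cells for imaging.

1. Dose successive litters progressively later, and order the regions by when they lose label. Those that lose it first left the streak first, because cells that have shut off T escape later doses. Use 0.08 mg/g at E6 plus 8 hours, E7 plus 7 hours and E7 plus 11 hours as starting points. Expect the ventricles to drop out first.

2. Do not assign order from the day-six images alone. A dose acts for at least 24 hours, and T is weaker when ventricular progenitors leave than when atrial and outflow progenitors follow. An early dose can therefore label the later cohort about three times more completely. Dosing at E5 gives only sparse label, and neither that nor a smaller dose is proven selective.

3. Pair mice for two hours, call that E0, and stage parallel litters by morphology. Even embryos of equal age can range from early to late streak.

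4. Stain mid-to-late streak and no-bud to early-bud embryos together for the oestrogen receptor domain. Image identically and compare nuclear intensity. A rise warns of bias towards later cells, although the link to efficiency is only correlative.

5. Establish the labelling window, since it determines which cohorts each dose reaches. Check onset by nuclear Cre, expected within two hours, and PCR for the recombined allele. Dose before T begins to obtain a lower bound on persistence.

6. Divide red myocardial area by total myocardial area for each region, and compare within each heart to limit variation between embryos. Low coverage may simply mean poor recombination.

7. For imaging the early cohort, induce Foxa2-CreERT2 at E6 plus 21 hours, because this driver spares the atrial lineage. Expect roughly a tenth of ventricular myocardium, some blank hearts, and label in outflow tract, endoderm and axial mesoderm.

8. Confirm atrial exclusion at E12.5. The early heart tube cannot show it, because the atria have yet to form.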